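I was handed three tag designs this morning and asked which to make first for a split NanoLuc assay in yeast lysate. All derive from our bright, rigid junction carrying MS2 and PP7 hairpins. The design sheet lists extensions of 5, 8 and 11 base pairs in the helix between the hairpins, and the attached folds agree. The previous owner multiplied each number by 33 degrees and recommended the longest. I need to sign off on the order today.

I first check what was counted, because 33 degrees is the twist per base pair. Estimates come out doubled when someone counts nucleotides that supply both strands. This sheet already counts pairs, so I have nothing to halve. The rotations are about 165, 264 and 363 degrees, as calculated. I expect the shortest extension to be near background and the longest to be the best of the three, though its extra 3 nm should leave it dimmer than the parent. I will order the 11-pair design and measure it beside the parent.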